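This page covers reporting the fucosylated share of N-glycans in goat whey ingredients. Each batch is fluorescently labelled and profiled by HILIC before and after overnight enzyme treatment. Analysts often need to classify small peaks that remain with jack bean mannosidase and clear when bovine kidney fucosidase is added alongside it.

1. Withhold these peaks from the fucosylated share. The fucosidase can carry up to about 0.2% β-N-acetylglucosaminidase, which may uncap fucose-free glycans overnight and allow mannosidase to erase them.
2. Run a glucosaminidase-only aliquot against an undigested control, because a shift identifies terminal GlcNAc.
3. Require mass confirmation of fucose (146.06 Da, versus 203.08 Da for GlcNAc), since one glycan can contain both.
4. Check the fucosidase lot for GlcNAc removal from a non-fucosylated standard under identical conditions, because contamination varies and remains an inference until tested.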